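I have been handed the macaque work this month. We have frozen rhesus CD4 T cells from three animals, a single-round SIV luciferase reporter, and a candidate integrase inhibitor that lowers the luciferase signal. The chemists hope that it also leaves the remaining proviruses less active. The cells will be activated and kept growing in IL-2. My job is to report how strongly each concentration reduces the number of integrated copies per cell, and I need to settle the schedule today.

Most people would first grow the cells for ten days, let unintegrated DNA fade, and count what remains. That tempts me too, but the count would reflect ten days of competition as well as integration. In dividing human primary T cells, those expressing even a single-round HIV reporter appear to be outgrown. If that happens here, my vehicle wells will lose proviruses while wells with silenced proviruses keep them. The curve could flatten or even invert. Neither healthy cell counts nor a more specific late assay would protect me.

So my main harvest belongs around day 3. Unintegrated DNA will still be present, which means I need nested Alu-LTR qPCR, normalized to a single-copy gene. Macaques have Alu repeats, but I must validate the primers for rhesus DNA and this reporter.

I will set up vehicle, the candidate series and a raltegravir series at matched multiples of each drug's IC50. Raltegravir shows what reduced integration alone looks like, although high doses can also leave quiet, stable proviruses. On day 3, I will take DNA and measure luciferase per unit protein. Around day 7, I will repeat the qPCR on the same cultures.

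Writing I(d,t) for copies per cell at dose d on day t, I will fit the curve to I(d,3)/I(0,3). Dividing vehicle-normalized day 3 luciferase by that ratio will estimate relative expression per provirus, which addresses the chemists' hope.

Then I will calculate retention, R(d) = I(d,7)/I(d,3). The factor R(d)/R(0) tells me how much a late harvest inflates residual integration. If it climbs with dose, I will report late counts as persisting proviruses. If it stays near one, late sampling is acceptable.

The outgrowth explanation is inferred from few human donors, so I will check retention in each animal. Day 3 may already include some selection, so I will add days 2 and 4 if cells allow.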